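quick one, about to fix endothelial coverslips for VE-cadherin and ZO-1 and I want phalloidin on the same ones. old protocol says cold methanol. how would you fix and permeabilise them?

Use formaldehyde, because methanol ruins phalloidin binding. Rinse gently once in warm PBS with calcium and magnesium to keep the junctions intact, then fix in 4% methanol-free paraformaldehyde for 10 to 15 minutes at room temperature.

Wash three times, permeabilise in 0.1% Triton X-100 for 5 minutes, and block in 3% BSA for 30 to 60 minutes. Both junction proteins usually stain well this way. Apply the primaries overnight at 4°C, then add phalloidin with the secondaries for an hour at room temperature.

If ZO-1 comes out weak, try 0.3 to 0.5% Triton on a spare coverslip.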